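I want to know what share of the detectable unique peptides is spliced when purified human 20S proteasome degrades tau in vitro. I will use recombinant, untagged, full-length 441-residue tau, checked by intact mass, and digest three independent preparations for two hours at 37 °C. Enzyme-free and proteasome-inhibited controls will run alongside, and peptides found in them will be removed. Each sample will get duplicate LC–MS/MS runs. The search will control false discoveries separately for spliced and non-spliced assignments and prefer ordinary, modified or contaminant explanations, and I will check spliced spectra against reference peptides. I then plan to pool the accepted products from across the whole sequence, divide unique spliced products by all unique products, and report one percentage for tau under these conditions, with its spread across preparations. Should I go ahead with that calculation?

The quantity you want is a share of detectable unique sequences, and that removes several worries. Very short or hydrophilic products may wash away during loading, and others will stick to tubes or ionize poorly. Those losses would matter for a molar yield of splicing, but my question already limits itself to what I can detect.

Released fragments can re-enter the proteasome and be cut again or joined to a piece of another tau molecule. The mixture at two hours will therefore depend on enzyme and substrate concentrations. These are still real proteasome products, though, and I am claiming a figure only for these conditions.

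Ordinary fragments could also oxidize, deamidate or cyclize at an N-terminal glutamine, then pass as spliced. Preferring modified explanations addresses that, while separate false discovery control and reference spectra address chance matches in the much larger spliced search space. There is no tag to supply unexpected junctions, and intact mass argues against a substantial variant in the starting protein. Fragments already present, or made by a contaminating protease, should appear in the controls. Subtraction might remove a few true products if inhibition is incomplete, but it applies the same rule to both classes.

Pooling deserves a thought because tau's microtubule-binding repeats resemble one another. A peptide could have several possible origins, or look spliced relative to one repeat while being contiguous in another. The second case goes to the ordinary explanation. The first would trouble a map of splice sites, but a unique sequence counts once wherever it arose. Likewise, a few regions may supply most of the spliced products without making the total for the whole protein wrong.

Finally, duplicate injections improve detection without adding independent replicates. Each preparation gets the same two runs, so their percentages should be comparable, and the spread across the three is the right one to show.

I am confident that the calculation answers the question I asked. I will go ahead as planned.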